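Can more replicates reveal a difference that an assay has erased? Yeast making large amounts of a growth-inhibiting enzyme can fail to grow even when its active site is mutated, probably because a trace of catalysis survives. Repeating those plates only repeats the impression that catalysis doesn't matter. Abundance can make up for severe damage.

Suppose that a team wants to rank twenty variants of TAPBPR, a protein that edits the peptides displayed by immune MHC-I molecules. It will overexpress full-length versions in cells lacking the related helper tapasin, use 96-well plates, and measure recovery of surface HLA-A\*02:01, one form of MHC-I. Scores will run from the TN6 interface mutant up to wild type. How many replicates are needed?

That calculation depends on the gap between a working protein and a plentiful, damaged one, and surviving activity can close it. Like the yeast mutant, TN6 looks broadly normal here. It loses binding to folded MHC-I but still restores surface display, so the ranking would rest on a tiny, noisy gap.

In yeast, lower expression helps. TN6, however, probably retains a different job, assisting newly made MHC-I, and the known fix is to change its location. The team should attach TAPBPR's luminal domain to the membrane anchor of HLA-G, allowing it to reach the cell surface. A pilot should confirm that wild type now rescues while TN6 resembles empty vector. The gap and day-to-day variation in that format should then set the number of replicates.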